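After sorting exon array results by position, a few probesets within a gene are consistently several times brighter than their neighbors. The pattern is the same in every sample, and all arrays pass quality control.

This is normal and almost certainly reflects probe affinity. Probes differ in GC content and secondary structure, and with usually only four per probeset, several-fold differences along one transcript are routine. These effects largely cancel when you compare the same probeset between samples.

Carry on with RMA, filter out probesets that are undetected in both groups (DABG p < 0.05 in at least half of one group is a common requirement), and test for changes relative to the gene using the splicing index, FIRMA or limma's diffSplice. For plots, subtract each probeset's mean log2 signal across samples, which removes the fixed pattern.

If a particular gene matters, check these in order:

1. Compare the GC content of the bright probes with that of their neighbors. Higher GC supports an affinity effect and needs no action.
2. Look at the cross-hybridization annotation, and drop probesets that also match paralogs, pseudogenes or repeats.
3. View the positions in a genome browser. The dim neighbors may cover introns or rarely used exons, in which case restricting to core probesets helps.

Be cautious with any probeset near saturation, because it can stay flat while the gene changes and mimic splicing. Brightness alone cannot tell you how often an exon is included, so use RT-PCR across the flanking exons if you need that number.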